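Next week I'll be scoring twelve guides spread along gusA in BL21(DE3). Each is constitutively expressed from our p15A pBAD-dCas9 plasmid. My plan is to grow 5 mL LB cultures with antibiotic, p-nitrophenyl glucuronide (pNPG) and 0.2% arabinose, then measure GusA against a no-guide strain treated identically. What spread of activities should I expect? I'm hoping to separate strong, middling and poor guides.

The spread depends on how high pNPG drives GusA before a guide brings it down, and 0.2% arabinose keeps that starting level low. Expect low readings crowded together, including your no-guide strain. That control will show you the trouble, but dividing by it won't separate your three classes.

Without arabinose, expect pNPG to raise the control about 100-fold and your best guides to cancel nearly all of that rise. Leaky dCas9 expression is probably what makes this possible.

Confirm it with the control and a few guides that bind the non-template strand in roughly the first 500 bp. Inoculate selective LB plus 1 mM pNPG at 1:50 from overnights, making one set with no added sugar and one with your planned arabinose. Grow an additional control tube without either additive to locate the floor. Give them 3 hours at 37°C, then wash, permeabilize and assay. If the strongest guides approach the floor uninduced, drop arabinose from the recipe for all twelve.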